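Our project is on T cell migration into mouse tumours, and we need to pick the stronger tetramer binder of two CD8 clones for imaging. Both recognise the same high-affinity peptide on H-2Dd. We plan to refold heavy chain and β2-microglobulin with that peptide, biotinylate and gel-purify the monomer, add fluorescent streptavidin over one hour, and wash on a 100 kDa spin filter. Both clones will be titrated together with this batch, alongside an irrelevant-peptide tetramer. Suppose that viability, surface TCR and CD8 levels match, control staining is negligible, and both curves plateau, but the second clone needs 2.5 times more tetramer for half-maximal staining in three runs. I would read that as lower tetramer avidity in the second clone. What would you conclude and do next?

Reading a titration shift as an avidity difference requires a stable reagent, binding through the TCR, and cells that offer comparable numbers of binding sites. Each can be checked against this preparation.

Peptide loss could inactivate part of the reagent, but the peptide binds with high affinity and the monomer is gel-purified. Adding streptavidin gradually favours full occupancy, and the 100 kDa wash should remove most free monomer. Some incomplete tetramers could remain, but both clones receive the same mixture. An error in active concentration would move both midpoints by the same factor and leave their ratio intact.

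The allele raises a more specific possibility. H-2Dd is known to bind certain Ly49 receptors, notably Ly49A, which some CD8 T cells express. That could give clone-dependent staining unrelated to the TCR. However, this binding is largely indifferent to peptide identity, so the irrelevant-peptide tetramer, taken to be the usual matched H-2Dd control, should reveal it. Its negligible staining argues against both that explanation and general stickiness.

Differences in receptor abundance, coreceptor abundance or cell death are addressed by the matched TCR, CD8 and viability measurements. Both curves plateau, so the midpoints do not depend on extrapolation. Depletion of tetramer by the cells would tend to compress a real difference between comparable samples. A 2.5-fold shift is modest, but its recurrence in three side-by-side runs makes pipetting error unlikely.

The clones could still differ in TCR clustering or in how effectively CD8 participates. Those properties are part of cellular tetramer avidity, so they do not undermine the proposed reading. They would matter for a claim about the affinity of an isolated TCR, which this choice does not require. Nor does the choice depend on showing that the stronger binder migrates better.

The evidence supports, with good confidence, the conclusion that the second clone has lower tetramer avidity under these staining conditions. The first clone is the stronger binder and should go forward to imaging without further checks.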